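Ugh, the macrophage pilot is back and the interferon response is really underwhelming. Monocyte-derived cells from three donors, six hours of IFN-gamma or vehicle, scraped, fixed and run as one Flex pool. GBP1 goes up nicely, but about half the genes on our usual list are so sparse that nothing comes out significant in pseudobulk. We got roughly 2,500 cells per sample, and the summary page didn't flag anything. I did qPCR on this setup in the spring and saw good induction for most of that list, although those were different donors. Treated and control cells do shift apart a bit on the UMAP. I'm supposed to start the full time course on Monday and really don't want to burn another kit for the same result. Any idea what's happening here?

My best bet is weak stimulation. Six hours of IFN-gamma usually separates macrophages clearly, and GBP1 can rise even with a suboptimal dose. Start by checking raw pseudobulk counts per donor for CXCL9, CXCL10, IDO1, IRF1 and STAT1.

1. If housekeeping counts are healthy but these barely rise, suspect the cytokine or cells. Use fresh IFN-gamma with carrier protein at 20 to 50 ng/mL. High vehicle counts suggest the cells were already activated.
2. If everything is sparse, check UMIs per cell and saturation. Low saturation means you can resequence the same library. High saturation with few UMIs suggests scraping damage or poor fixation or hybridization, so lift gently and aim for over 80% viability.
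3. If fold changes are consistent but not significant, use edgeR with donor and treatment in the model, and test the list as a set.
4. If particular genes stay near zero, check the probe set CSV. Coverage varies, classical HLA genes are largely absent, and strong qPCR induction can still mean few transcripts. Also check per-probe counts in the raw probe matrix, since one or two probes often carry a gene. Weak probes cost counts and power but largely cancel in fold changes. Use qPCR or custom probes for genes that stay sparse.

Before Monday, run qPCR on old versus fresh cytokine, ideally with the pilot donors. If that isn't convincing, delay. Otherwise, collect the time course with parallel RNA wells, store the fixed cells at -80°C following the 10x protocol, and open the kit once qPCR confirms induction.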